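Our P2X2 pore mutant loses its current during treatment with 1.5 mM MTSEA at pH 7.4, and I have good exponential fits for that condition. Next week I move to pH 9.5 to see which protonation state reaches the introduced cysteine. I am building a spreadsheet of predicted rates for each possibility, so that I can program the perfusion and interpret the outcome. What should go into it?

The usual calculation scales the rate by the change in active reagent, then perhaps by the increase in thiolate. Both factors assume that the chemical encounter sets the pace. At 1.5 mM, the reagent may instead be waiting for the protein to uncover the cysteine. A tenfold loss of charged MTSEA could then slow modification merely twofold, with little benefit from thiolate.

For programming, start with a cumulative exposure of eight to ten times your present time constant, and prolong it if there is no plateau. That guess rests on sparse evidence from another channel.

For interpretation, collect 1.5 and 0.075 mM data at both pH values, allowing longer for the dilute runs. Make one column for charged concentration, total/(1 + 10^(pH − 8.5)), using measured pH, and another for the neutral remainder. Fit τ = a + b/C to each, letting a vary. Then a estimates the minimum time constant and b/a the half-saturating concentration.

Prefer the column that orders all four conditions along one rising line. Return to proportional predictions only if a is negligible.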